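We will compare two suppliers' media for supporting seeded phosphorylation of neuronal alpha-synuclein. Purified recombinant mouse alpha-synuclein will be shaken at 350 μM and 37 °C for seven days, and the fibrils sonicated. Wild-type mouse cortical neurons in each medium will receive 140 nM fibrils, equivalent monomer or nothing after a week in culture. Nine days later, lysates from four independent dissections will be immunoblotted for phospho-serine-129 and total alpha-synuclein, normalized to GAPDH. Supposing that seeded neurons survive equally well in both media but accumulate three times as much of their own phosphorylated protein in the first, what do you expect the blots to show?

The phospho-serine-129 antibody responds to the modified epitope, whichever molecule carries it, so the first question is whether the added fibrils could supply that signal. Ordinary bacterially expressed synuclein is unphosphorylated. Some could be phosphorylated after uptake, but internalized seeds largely stay in endolysosomes, where the C-terminus is trimmed, while recruited neuronal protein accumulates over nine days. Input would have to rival that pool to obscure a threefold difference, which is unlikely.

Without seeding, fibril-treated lanes would show only weak basal phosphorylation, like the monomer and untreated lanes. Those controls also reveal any effect of medium on the baseline.

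The total synuclein antibody is less selective, because it detects both neuronal protein and residual mouse fibrils. That could distort a phospho-to-total ratio, but normalization here is to GAPDH, which should be comparable given equal survival.

The blots should therefore show roughly three times as much phospho-serine-129 per GAPDH in seeded neurons in the first medium, provided aggregates are solubilized in SDS and exposures are linear. Signal should appear near 15 kDa, probably with higher species, against faint control lanes. Total synuclein may be raised by fibril addition in both media and need not follow the threefold difference.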